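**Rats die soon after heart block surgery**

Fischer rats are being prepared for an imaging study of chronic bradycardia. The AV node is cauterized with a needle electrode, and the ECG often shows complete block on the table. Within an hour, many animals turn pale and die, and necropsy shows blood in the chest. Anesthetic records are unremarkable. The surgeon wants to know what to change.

Replace the needle with a smooth, rounded tip about 0.8 mm wide, and burn from the surface only. Place it without pressure on the myocardium separating the fat pad from the aorta, leaving the vessel untouched, and give 5 seconds of coagulation at 20 W.

The likely cause is tissue adhering to the powered needle and tearing when it is removed. A thicker needle will not help, and a 2 mm blunt tip usually causes fatal aortic bleeding.

Success varies among laboratories, so confirm the fix in your strain by tracking four-week block, counting deaths as failures.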